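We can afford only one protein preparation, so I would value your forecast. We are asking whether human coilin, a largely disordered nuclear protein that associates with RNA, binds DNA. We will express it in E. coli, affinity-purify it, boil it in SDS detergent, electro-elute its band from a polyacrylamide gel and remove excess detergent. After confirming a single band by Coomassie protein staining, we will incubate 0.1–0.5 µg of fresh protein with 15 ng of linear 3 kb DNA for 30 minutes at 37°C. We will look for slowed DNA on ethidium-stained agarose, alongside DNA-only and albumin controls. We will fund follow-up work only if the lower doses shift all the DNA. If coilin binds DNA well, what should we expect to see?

The amounts look adequate on paper. Coilin is about 63 kDa, so 0.1 µg is 1.6 pmol, while 15 ng of 3 kb DNA is about 8 fmol. That gives roughly 200 proteins per DNA molecule, or one per 15 base pairs, enough for a clear shift provided most of the protein is available.

Boiling in SDS would ruin many proteins, but a largely disordered one has little fold to lose, and binding through basic stretches should return once detergent is removed. I regard denaturation as a lesser concern.

What else might come through the purification? An RNA-associated protein released into an E. coli lysate meets abundant bacterial RNA and can carry it through an affinity column. No step here digests nucleic acid. Boiling in SDS should disrupt the complexes, but RNA also migrates towards the anode, so fragments running alongside coilin would be excised and electro-eluted with it, then free to rebind as detergent is removed. Coomassie does not reveal RNA, so a single band cannot exclude this, and neither can the albumin or DNA-only lanes.

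The quantity needed is modest. If each coilin covers ten to twenty nucleotides, then 1.6 pmol is fully occupied by about 5 to 10 ng of RNA, only five to ten percent of the protein's mass. Raising the dose adds RNA in proportion, so only the unoccupied fraction would shift DNA. A good binder could then look weak and fail your funding rule.

Even if coilin binds DNA well, my forecast for this preparation is little or partial shifting at the lower doses, with smearing or clearer retardation mainly at the top. I think that risk is somewhat more likely than not. Treat the material with DNase-free RNase before the preparative gel, which will then separate the small enzyme from coilin, and check an aliquot of the final protein for nucleic acid on an ethidium gel. Only with a clean preparation would I let an incomplete low-dose shift decide the funding.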